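When does breaking something tell you what it was for?

Replacing all the aromatic residues in the disordered segments of TDP43 prevents droplet formation and impairs RNA splicing. Droplets therefore seem necessary. However, two of those residues support splicing separately, and changing only the phenylalanines prevents droplets while leaving splicing largely intact.

Shuffling the connection strengths of a trained spiking network can ruin its performance, so learned wiring seems necessary. But shuffling can also leave some neurons short of inhibition, probably destabilising activity. An untrained network with the same overall balance of excitation and inhibition can perform almost as well.

Each intervention removes two things, and the whole loss is booked against one.

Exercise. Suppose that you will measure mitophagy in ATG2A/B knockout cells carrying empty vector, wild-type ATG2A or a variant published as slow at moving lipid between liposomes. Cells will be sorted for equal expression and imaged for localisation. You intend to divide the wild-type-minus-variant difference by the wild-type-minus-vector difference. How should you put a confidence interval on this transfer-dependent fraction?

Solution. The variant stands where the aromatic replacement and the shuffle stood. Transfer is the intended casualty, and membrane tethering is the possible bystander. Any mitophagy lost through weak tethering enters the numerator, so the fraction would be too high, however narrow its interval.

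Published transfer-deficient ATG2A mutants can tether poorly, although the evidence is sparse and comes from outside cells. Sorting and imaging cannot reveal whether a correctly placed protein captures a second membrane.

First titrate purified variant and wild type in a liposome-capture assay, with a no-protein control, and measure transfer under matching conditions. If only transfer is lost, bootstrap the fraction across independent experiments. If tethering falls too, try a smaller substitution, remembering that a clean one may not exist. Until tethering is shown to be intact, label the quantity "rescue lost in the variant" and leave its cause open.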